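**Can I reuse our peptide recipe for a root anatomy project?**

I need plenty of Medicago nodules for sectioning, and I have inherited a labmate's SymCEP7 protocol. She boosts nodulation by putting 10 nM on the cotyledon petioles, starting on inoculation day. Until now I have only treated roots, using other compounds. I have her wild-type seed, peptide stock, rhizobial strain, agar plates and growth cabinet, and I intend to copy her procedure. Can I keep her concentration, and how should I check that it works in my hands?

**Best answer**

Yes, keep it. Borrowing a concentration causes trouble when it was chosen for roots and is then used on shoots. Roots need about 1 µM SymCEP7, probably because little gets past the endodermis. On petioles that much reduces and delays nodulation, and the promoting range is 10 pM to 10 nM. Your labmate's recipe is already a petiole recipe, for the same peptide, plants and conditions, so you have no need for a new dose series.

1. Grow the seedlings on sloped, nitrogen-free agar, keeping the shoots off the surface. Assign about 24 to peptide and 24 to water.

2. Prepare the 10 nM solution by careful serial dilution. A tenfold slip to 100 nM would lose the benefit.

3. When the plants are four days old, put 10 µl of peptide or water on the cotyledon petioles. Restore the drop to 10 µl daily for five days, without letting it run off.

4. Inoculate just after the first application. The susceptible part of the root responds for only about two days, so do not postpone dosing. Starting a day after inoculation seems to be too late, although the evidence is thin. A late-start group would let you check that if you ever need a different schedule.

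5. Count nodules 14 days after inoculation, before harvesting any. Make an earlier count too, so that you can see any difference in pace.

6. Compare the peptide group with water. Since you are repeating established conditions, a one-sided test for more nodules is defensible if you choose it before seeing the counts.

7. Repeat with an independent batch of seedlings.

You should expect more nodules with peptide, and you can read that increase as ordinary promotion and get on with your sectioning.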